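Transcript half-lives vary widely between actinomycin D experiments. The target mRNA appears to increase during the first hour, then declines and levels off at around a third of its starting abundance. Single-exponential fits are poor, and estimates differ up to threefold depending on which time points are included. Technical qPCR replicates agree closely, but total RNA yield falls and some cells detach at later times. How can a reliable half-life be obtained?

I'd switch to 4-thiouridine labeling, because the falling yield and detachment suggest actinomycin D toxicity is distorting the curve. Try 100 µM for 4 hours, chase with 10 mM uridine, and measure labeled RNA by biotin capture and qPCR with a labeled spike-in.

First, though, check your raw Cq values. The early rise may reflect a reference that decays faster than the target, or delayed shutoff. The plateau could reflect dying cells, residual transcription or a stable pool.

If you keep actinomycin D, use 5 µg/mL, add spike-in RNA per cell at lysis, and confirm shutoff with intronic primers and no-RT controls. Sample at 0, 0.5, 1, 1.5, 2, 3, 4 and 6 hours, stopping before detachment. Fit the same post-shutoff window across three biological replicates, including and reporting a plateau term if it persists.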